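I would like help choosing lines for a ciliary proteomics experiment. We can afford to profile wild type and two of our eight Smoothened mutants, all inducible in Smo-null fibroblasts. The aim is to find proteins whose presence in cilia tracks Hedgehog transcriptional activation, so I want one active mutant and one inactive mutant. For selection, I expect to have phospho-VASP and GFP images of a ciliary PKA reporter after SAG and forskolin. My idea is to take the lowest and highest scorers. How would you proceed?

Choose the lines by Gli1 mRNA, measured alongside the images. Your lowest scorer could be transcriptionally inactive, since the pseudosubstrate mutant W622A/R632A/R633A suppresses this reporter without inducing Gli1. If a mutant like that became your active sample, you would be comparing two inactive receptors and attributing their differences to activation. Results differ between labs, so establish both properties in the actual lines you will profile.

1. Set up all eight mutants beside null and wild-type cells, with and without SAG, in parallel wells for imaging and RNA. Add A635S if you can. It is impaired in both assays, but don't assume that its reporter value will equal null.
2. Check that ciliary Smoothened levels match, so that receptor abundance doesn't determine your choice.
3. Without SAG, titrate forskolin to an intermediate response and confirm that H89 blocks it.
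4. Treat the cells for imaging. A schedule that works is 100 nM SAG for 24 hours and then 100 nM forskolin for 15 minutes. Harvest the RNA wells without the forskolin pulse.
5. Define cilia from GFP, remove the surrounding background from each channel, and divide phospho-VASP by GFP.
6. Confirm that SAG-treated wild type has a lower ratio and more Gli1 than null. Otherwise, fix the assay before selecting anything.
7. Tabulate both results for each mutant. Agreement in one mutant does not vouch for the others.

Where a mutant suppresses without inducing Gli1, a SAG titration beside wild type is the first follow-up to try, though it is not known to expose a partial defect. Your selection needn't wait for it. Such a mutant is transcriptionally inactive under these conditions, and its low ratio does not demonstrate normal PKA binding.

Send wild type, one mutant that induces Gli1 and one that doesn't, and keep each line's reporter result in the sample record.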